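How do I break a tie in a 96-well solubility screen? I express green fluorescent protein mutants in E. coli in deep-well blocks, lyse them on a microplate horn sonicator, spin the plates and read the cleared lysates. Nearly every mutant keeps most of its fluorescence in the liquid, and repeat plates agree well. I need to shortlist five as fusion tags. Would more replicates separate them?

Change the lysis before adding replicates. Aggregated fluorescent protein can remain bright, and a plate horn, like a probe, can disperse it into the supernatant. Poor mutants then look like good ones, quite reproducibly. Label your present results "extractable by sonication, solubility undetermined," and rescreen using gentle detergent extraction.

1. Grow replicates at one temperature, with equal maturation times and freezing histories. Put mEGFP, empty vector and ideally a known aggregator in each block.
2. Harvest enough cells to weigh in tared tubes. Add B-PER at 4 mL per gram wet weight and vortex gently to a uniform suspension without bubbles.
3. Rock at room temperature for 15 minutes, with no sonication at all. If lysates are too viscous, add nuclease across the whole set.
4. Reserve some total lysate. Centrifuge the remainder above 20,000 × g for 10 minutes. Stay in tubes here, because ordinary plate rotors cannot reach that force.
5. Remove the supernatants and bring each pellet up to the matching volume in B-PER.
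6. Plate both fractions, dilute until the response is linear, and subtract background. Score each mutant as supernatant/(supernatant + pellet), confirming that the sum is close to the reserved total.

Look at mEGFP first. If it extracts badly, unbroken cells may be inflating the pellets, so give all samples a freeze-thaw cycle. Mutants separated by less than the culture-to-culture variation remain tied. Compare fractions by SDS-PAGE as well, since the reader misses nonfluorescent, misfolded material.

This comes from hands-on experience rather than a published comparison, and labs disagree on the effect. Test it on your instrument by dividing several cultures between horn and detergent. A mutant released only by the horn, when mEGFP comes out fully with both, is a likely aggregator.

Even well-extracted protein may not be monomeric. Check your five by size-exclusion chromatography, preferably with light scattering, then in mammalian cells using the organized smooth endoplasmic reticulum assay and trial fusions.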